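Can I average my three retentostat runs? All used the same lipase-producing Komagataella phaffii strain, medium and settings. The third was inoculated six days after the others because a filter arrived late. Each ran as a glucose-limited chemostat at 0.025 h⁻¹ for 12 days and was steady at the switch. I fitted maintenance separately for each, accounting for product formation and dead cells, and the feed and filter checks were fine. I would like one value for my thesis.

Yes, average the three estimates and report their standard deviation, with each run as one replicate. A delay is a concern when it lengthens the slow chemostat phase, because extra time there can raise subsequent maintenance and lower viability even after steady state. Your delay came before inoculation. Every culture had the same 288 hours at 0.025 h⁻¹, or 7.2 volume changes, so their chemostat histories match. The third run needs no correction or separate treatment. State the dilution rate and duration in your methods, and use the mean.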